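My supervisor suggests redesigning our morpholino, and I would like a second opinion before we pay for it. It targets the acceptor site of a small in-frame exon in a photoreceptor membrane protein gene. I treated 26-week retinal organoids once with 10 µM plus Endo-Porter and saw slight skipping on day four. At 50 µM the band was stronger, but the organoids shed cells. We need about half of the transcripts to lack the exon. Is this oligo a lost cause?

You cannot tell from day four. At this stage of organoid maturity, skipping may increase throughout the first month. One low dose might get you to a third, so weekly dosing, which can pass the halfway mark, is your best prospect. Abandon 50 µM, since the shedding fits the toxicity expected from around 25 µM upward.

Apply 10 µM once a week for four weeks, checking the medium for lactate dehydrogenase. Keep a once-treated set for comparison, mirror both regimens with a control oligo in sibling organoids, and note each medium replacement. Every week, plot 100 × skipped / (skipped + full-length). The fractions I quoted are tentative and may not transfer to your gene, so trust that plot. Continue if it is heading toward your goal, and redesign if it stays flat despite adequate delivery.

Leave morphology until the fourth week. At that point, validate by quantitative PCR, assay overall transcript and protein, and compare against knocking down every isoform, because skipping may also deplete the protein.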